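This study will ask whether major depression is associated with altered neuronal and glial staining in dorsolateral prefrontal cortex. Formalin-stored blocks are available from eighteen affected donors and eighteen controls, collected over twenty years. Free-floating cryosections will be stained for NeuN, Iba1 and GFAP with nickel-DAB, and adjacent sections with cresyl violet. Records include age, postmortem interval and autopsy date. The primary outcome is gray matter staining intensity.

Antibody validation will precede all measurement, since statistical adjustment cannot recover neurons that a reagent fails to detect. We will pilot mouse monoclonal Abcam ab104224 at 1:5,000, following citrate retrieval, on the earliest and latest accessions. It is preferred for its ability to detect NeuN after about twenty years of fixation, irrespective of clonality. Rabbit monoclonal ab177487, although adequate at one year, risks near-total failure from five. Acceptance requires labeled neuronal nuclei throughout the gray matter in both blocks. Otherwise, another antibody will be tested.

A simple comparison of group means could confuse storage with diagnosis, because NeuN, Iba1 and cresyl violet generally decline with fixation whereas GFAP may increase. Groups will therefore be matched for duration. Development time and imaging settings will be constant, and fields will be averaged within donors. Where matching is incomplete, we will fit each stain separately:

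Donor intensity = b0 + b1 × diagnosis + b2 × fixation years + error.

Cresyl violet will serve only to confirm that neurons are present. Fixation trends are tentative and inconsistent across laboratories, particularly for GFAP, so analysts must inspect each slope in controls before interpreting diagnosis.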